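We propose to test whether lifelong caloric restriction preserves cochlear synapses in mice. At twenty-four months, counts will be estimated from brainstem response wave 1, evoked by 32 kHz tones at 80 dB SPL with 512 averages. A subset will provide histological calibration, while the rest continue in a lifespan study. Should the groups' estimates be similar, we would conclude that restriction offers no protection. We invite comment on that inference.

This inference treats a lack of difference under strong stimulation as a lack of difference in the tissue. Yet a powerful input can make partly damaged and healthier systems look alike. In the cochlea, possible reasons are that excitation spreads to distant regions and that missing fibers matter more for quieter sounds. Your estimates would be less accurate than they could be, and a modest benefit of the diet could be written off.

For broad age-related loss in mice, wave 1 amplitude tracks synapse counts more closely at 60 dB SPL than at 80. This holds despite differences in outer hair cell function, and growth slopes offer no improvement. Please make 60 the primary level, going beyond 512 averages if the poorest ears require it, and retain 70 and 80 if time permits. Verify the choice in your histology subset by cross-validation grouped by animal. Even then, expect individual errors of around two synapses, so report any null result at 60 with a confidence interval showing how much protection remains possible.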